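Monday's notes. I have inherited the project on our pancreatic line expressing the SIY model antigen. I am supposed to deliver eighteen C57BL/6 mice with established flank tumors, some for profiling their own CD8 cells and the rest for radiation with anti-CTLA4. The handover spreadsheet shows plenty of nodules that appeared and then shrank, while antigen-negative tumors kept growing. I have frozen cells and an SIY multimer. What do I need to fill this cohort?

My first thought is more cells, but early CD8 killing could defeat those too. One 200 µg intraperitoneal dose of depleting anti-CD8 on the day I implant 3 million cells could get me tumors throughout the cohort. That means ordering 3.6 mg of 2.43, plus spare.

Would I be left with only a few bystanders? Probably not, since the tumor should keep providing antigen after the antibody clears. Provided I never redose, I expect a dense CD8 infiltrate with exhaustion markers around week three. I will check blood after a few days and weekly, using a noncompeting stain, and test peptide-induced interferon gamma at harvest.

The therapy worries me more. Even a brief block at implantation can stop radiation plus anti-CTLA4 from curing tumors later, and restored counts would not rule that out. Starting three weeks after anti-CD8 is untested. I therefore need additional undepleted mice on the same treatment, with CD103 staining of SIY-specific cells in both groups.

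Evidence across lines is thin, so I will first pilot take, growth and infiltration against isotype.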